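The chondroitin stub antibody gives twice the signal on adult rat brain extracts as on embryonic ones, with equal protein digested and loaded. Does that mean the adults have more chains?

Possibly, but that result alone doesn't establish it. Each fully digested chain leaves one stub, so the signal is closer to chain number than to total chondroitin sulfate. However, the usual antibodies recognise only one kind: 1B5 sees unsulfated stubs, 2B6 sees 4-sulfated stubs and 3B3 sees 6-sulfated stubs.

Rat brain shifts towards 4-sulfation and away from 6-sulfation as it matures, so with 2B6, a doubling could reflect changed sulfation with no extra chains. Extraction matters too, because adult perineuronal net proteoglycans need something like 6 M urea to solubilise well, whereas embryonic ones come out more readily. Protein content per gram also rises with age, so equal protein doesn't mean equal tissue.

I'd run all three antibodies on parallel blots, with undigested controls and a twofold dilution series to check linearity. Confirm that extra enzyme doesn't change the signal, and quantify whole lanes, since the core proteins change with age. Opposite changes between antibodies would point to a sulfation shift, while a rise in all three would support more chains. Don't add their signals together, as their affinities differ.

Disaccharide analysis would give you total amount and composition, but counting chains also requires chain length or a linkage region measurement. For now, report twice the stub immunoreactivity per unit of extracted protein.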